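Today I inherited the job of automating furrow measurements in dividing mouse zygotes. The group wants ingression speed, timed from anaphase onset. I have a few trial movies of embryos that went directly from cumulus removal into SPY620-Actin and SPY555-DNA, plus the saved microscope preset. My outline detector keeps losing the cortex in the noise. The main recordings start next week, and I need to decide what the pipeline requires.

Speed depends on a traceable edge, and heavy smoothing would blur the furrow. More illumination might alter cytokinesis itself. I should fix the staining first. These embryos still had their zonae, which I would have thought harmless with such small dyes, yet zygotes reportedly label far better without them.

I'll dissolve the zona in acid Tyrode's under constant observation and move each embryo through KSOM washes as soon as it is bare. Next come 90 minutes in 500 µL of oil-free KSOM with actin dye at 1:2,000 and DNA dye at 1:1,000 (37°C, humidified 5% CO₂). I'll record in 1:1,500 of each, adding oil last.

The saved preset could now clip the cortex, so both exposure and detection thresholds need a new pilot on stripped zygotes.

Only one laboratory has described this, without a figure for either dye. I'll get my own by dividing stripped by intact sibling intensity, background subtracted, at the same unsaturated settings. Unstained embryos of both preparations will show whether cleavage timing has shifted before I trust any speeds.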